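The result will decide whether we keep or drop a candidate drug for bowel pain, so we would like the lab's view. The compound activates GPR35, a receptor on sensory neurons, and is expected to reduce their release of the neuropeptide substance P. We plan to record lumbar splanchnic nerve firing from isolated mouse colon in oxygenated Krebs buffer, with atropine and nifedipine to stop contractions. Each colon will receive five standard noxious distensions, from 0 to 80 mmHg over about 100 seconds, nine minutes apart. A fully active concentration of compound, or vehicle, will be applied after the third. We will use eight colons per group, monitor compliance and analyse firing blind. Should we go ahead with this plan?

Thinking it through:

If this compound works by reducing substance P release, how much of the recorded firing depends on that release? Distension excites colonic afferents directly, through mechanically gated channels in their endings. Substance P mainly increases their sensitivity after irritation or inflammation, and also carries signals in the spinal cord, which this preparation lacks. The plan includes no sensitising stimulus. Noxious stretch may release some peptide, but if that contributes only a tenth of the firing, for example, halving release would lower the response by five percent. A fully active drug could look inert.

Would eight colons per group detect that? If normalised responses varied by around fifteen percent, the standard error of the group difference would be about seven or eight points. That would reveal a large inhibition but miss a small one. GPR35 activation might also reduce excitability directly, so a positive result would be informative, but a negative one would not justify dropping the compound.

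Could responses fade with repeated distension and mimic a benefit? They often decline initially, but three distensions allow them to settle, and the vehicle group captures the remaining drift. I see no problem there.

Might changes in muscle tone mislead us? Atropine and nifedipine suppress contraction, and compliance monitoring would reveal altered wall mechanics. Nifedipine also spares the N-type calcium channels important for peptide release, so it is unlikely to abolish the mechanism by itself.

I would not use this plan unchanged for the decision, because I think it carries a substantial risk of discarding a useful drug. Keep the preparation, but after the third distension give compound or vehicle followed by a TRPA1 agonist, which releases substance P and sensitises the afferents, and test whether the compound prevents the increased firing. Include a group given an NK1 receptor antagonist to confirm that this increase depends on substance P. Failure of the compound where that antagonist succeeds would be a sound reason to drop it.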